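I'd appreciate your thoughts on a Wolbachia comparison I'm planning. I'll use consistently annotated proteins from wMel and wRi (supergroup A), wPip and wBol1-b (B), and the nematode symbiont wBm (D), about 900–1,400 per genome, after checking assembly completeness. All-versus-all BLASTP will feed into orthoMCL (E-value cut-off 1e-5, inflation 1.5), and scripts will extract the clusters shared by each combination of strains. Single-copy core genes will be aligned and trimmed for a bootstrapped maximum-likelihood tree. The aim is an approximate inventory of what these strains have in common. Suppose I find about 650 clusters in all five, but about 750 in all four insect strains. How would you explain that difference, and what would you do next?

The roughly 100 extra clusters most likely reflect gene loss in wBm, an obligate mutualist with a reduced genome and no prophage, plus some gains in the insect lineages. Adding any fifth genome also shrinks a core, so compare the other four-strain combinations. Different clustering settings would shift a few borderline families, but most orthologues among these close relatives are unambiguous, so your approximate inventory should hold.

Next, classify those clusters by function and search the wBm DNA with TBLASTN for pseudogene remnants. Map them onto your tree, using Anaplasma and Ehrlichia homologues to help distinguish loss from gain. Phage, ankyrin-repeat and secreted proteins would be good candidates for insect-specific host interactions.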